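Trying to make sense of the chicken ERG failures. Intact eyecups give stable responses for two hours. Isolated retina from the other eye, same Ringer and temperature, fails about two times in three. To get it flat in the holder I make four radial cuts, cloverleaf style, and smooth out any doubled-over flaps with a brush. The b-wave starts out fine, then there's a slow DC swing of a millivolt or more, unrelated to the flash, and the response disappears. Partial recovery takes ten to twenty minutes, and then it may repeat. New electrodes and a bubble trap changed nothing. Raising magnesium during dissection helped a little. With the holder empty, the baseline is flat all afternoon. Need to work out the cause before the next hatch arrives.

This looks like spreading depression, to which chick retina is very prone. The millivolt swing, slow recovery and benefit from magnesium all fit. The likely triggers, in order, are:

- Cuts and brushing injure the tissue and release potassium and glutamate. Your cloverleaf adds corners and folds, and corners tend to start waves even in raised magnesium. Replace it with one rounded piece just larger than the aperture, cut with a fresh blade from an area that has never folded. Leave no slits or notches, and float it into place. If that area is too small, mask down the aperture.
- The holder may pinch the edge, which would explain repeats. Add a thin spacer.
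- Poor perfusion lets potassium accumulate. Check that oxygenated Ringer reaches the tissue freely.

To confirm, watch under infrared or dim oblique light for a milky front moving at about 3 mm/min during the swing. How much rounding alone helps is uncertain, so note whether the front starts at a corner, a fold or the holder rim. A pinprick on a spare piece provides a positive control.

For the next hatch, dissect at room temperature in 5 to 10 mM magnesium, mount in it, and allow 30 minutes for washout and gradual warming. Record at about 30 °C with 2 mM magnesium and potassium near 3 mM, keeping the amplifier DC coupled to catch events.

If waves persist, try 3 to 4 mM magnesium, checking the b-wave because magnesium also reduces transmission. An NMDA antagonist such as 50 µM D-AP5 is another option, though it alters inner retinal signalling. Eyecups remain your fallback.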